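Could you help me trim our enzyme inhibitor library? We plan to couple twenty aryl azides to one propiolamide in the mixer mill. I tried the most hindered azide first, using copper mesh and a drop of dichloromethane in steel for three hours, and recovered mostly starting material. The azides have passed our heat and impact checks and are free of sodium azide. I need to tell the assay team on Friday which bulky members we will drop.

Libraries are usually pruned on one quick run, but yours could exclude accessible compounds. Although mesh is already metallic, adding a reductant and milling longer can raise a hindered pair's yield severalfold.

Repeat the reaction with and without 1.0 equivalent of sodium ascorbate at 30 Hz. Quantify conversion by NMR with an internal standard after 3, 6 and 8 h, and keep going while it increases. Experience with this is limited to a few substrates, so let that comparison guide you. Drop a member only if its own ascorbate run levels off too low.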